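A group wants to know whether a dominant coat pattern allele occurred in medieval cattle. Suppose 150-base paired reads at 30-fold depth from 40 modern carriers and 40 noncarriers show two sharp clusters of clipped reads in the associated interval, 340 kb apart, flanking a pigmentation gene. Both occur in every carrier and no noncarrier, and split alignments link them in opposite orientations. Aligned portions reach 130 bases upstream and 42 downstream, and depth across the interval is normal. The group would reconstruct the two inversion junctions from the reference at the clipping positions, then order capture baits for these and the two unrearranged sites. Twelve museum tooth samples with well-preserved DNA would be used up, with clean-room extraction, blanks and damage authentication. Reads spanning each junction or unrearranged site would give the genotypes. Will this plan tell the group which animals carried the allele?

A signal present in all 40 carriers and none of 40 noncarriers is not random mapping noise, so I trust that some structural change travels with this allele. Normal depth argues against a large deletion or duplication, and links in opposite orientations fit an inversion. Good preservation, blanks and damage authentication answer my main worries about the teeth.

The alignment lengths fit less well. Reads should cross a simple junction at all offsets, so if some align for 130 bases on one side, others should align for about 130 on the other. Forty carriers at 30-fold depth supply hundreds of crossing reads, and chance cannot explain why none exceeds 42 bases downstream. What lies beyond base 42? Perhaps the carrier chromosome continues into inserted or further rearranged sequence, or into a repeat that the aligner places elsewhere. There might even be no inversion, only an inserted mobile element whose end resembles a short stretch 340 kb away. That too would leave depth across the interval normal.

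In several of these cases, joining reference sequences at the clipping positions would create a junction that no animal ever had. The baits might still recover some carrier fragments through the correct flank, but fragments extending into the unknown sequence could be captured poorly or rejected in alignment, while short matches might be ambiguous. Meanwhile, the ordinary chromosome would be recovered well. Since carriers of a dominant allele can be heterozygous, a carrier could yield authentic, damaged reads from the unrearranged sites and be called a noncarrier. Clean blanks would not expose the mistake, and the teeth would be gone.

I cannot identify the true structure from these data, but I doubt the simple reconstruction enough that I would not rely on this plan. I would leave the teeth intact and sequence a modern carrier with long reads across both breakpoints. Baits should be designed from that sequence, and shown to genotype fragmented DNA from known carriers and noncarriers, before any museum sample is drilled.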